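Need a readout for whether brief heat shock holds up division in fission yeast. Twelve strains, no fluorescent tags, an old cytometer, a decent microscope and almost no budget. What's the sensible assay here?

I'd measure septation index over a time course, using Calcofluor White. Roughly 10 to 15% of exponentially growing cells have a septum, so a division delay shows as a dip, often followed by an overshoot as cells recover together. Skip the cytometer, since fission yeast replicates its DNA before the daughters separate and most cells read as 2C regardless.

Grow cultures in YES at 30°C to an OD600 of 0.2 to 0.4, or at 25°C if any strain is temperature sensitive. Split each, move one half to a 42°C shaking water bath for 15 minutes, then return it to a bath at the growth temperature. Use small, identical volumes so they heat equally. Sample both halves beforehand and every 20 minutes for three hours. Pilot this with wild type, shortening the shock if cells don't recover and lengthening it if there's no dip.

Fix as you go by pelleting 1 ml and resuspending in cold 70% ethanol, so you can count another day. Wash in PBS, stain with about 50 µg/ml Calcofluor and view with the DAPI filter. Without fluorescence, you can score septa by phase contrast or DIC in photographs of live cells. Count 200 to 300 cells per sample, blinded, and run four strains at a time alongside wild type, aiming for three independent repeats.

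Compare how long each strain takes to regain its own unshocked septation index. Measure the length of septated cells too, since lengths beyond that strain's control (about 14 µm in wild type) suggest growth continued while division waited. A flat or high index can mean cells are stuck in septation, so check those strains with haemocytometer counts. If you need to place the delay before or after mitosis, add DAPI and count binucleates.

Spot serial dilutions onto YES after each shock as well, because a strain that has died can look just like one with a long delay.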